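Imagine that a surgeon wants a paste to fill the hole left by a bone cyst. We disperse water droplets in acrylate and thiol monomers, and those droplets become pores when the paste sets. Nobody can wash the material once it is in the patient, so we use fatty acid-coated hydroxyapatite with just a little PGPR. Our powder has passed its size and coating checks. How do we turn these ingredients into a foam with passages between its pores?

Remember the sequence: particles, most of the water, surfactant, remaining water. Cut the PGPR with its own weight of monomer and add it when one third of the water is left. Shake the water in, because a centrifugal mixer that handles surfactant emulsions can fail with particles.

Why that moment? Start with surfactant, and the emulsion may never hold. Finish with it, and the pores may stay shut. We think the last water gives it new surface to occupy. Not every lab sees this benefit, so test all three orders at one dose and image the broken foams.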